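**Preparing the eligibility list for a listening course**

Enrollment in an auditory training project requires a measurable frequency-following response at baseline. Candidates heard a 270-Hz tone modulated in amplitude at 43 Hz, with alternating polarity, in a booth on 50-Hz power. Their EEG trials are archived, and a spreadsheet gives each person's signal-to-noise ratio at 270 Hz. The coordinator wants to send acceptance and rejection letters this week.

**Likely problem:** The spreadsheet may exclude eligible people. The stimulus also contains sidebands at 227 and 313 Hz, and some healthy listeners show a response only there. Neither coincides with a mains harmonic.

**Fix:** Rescore all candidates before writing to anyone.

1. Subtract one polarity average from the other and transform a one-second steady segment without padding.
2. At 227, 270 and 313 Hz, divide power by the average of 20 surrounding bins, skipping mains harmonics and other response frequencies.
3. Admit anyone with at least one ratio above 4.54, the cutoff for 0.05/3. Record which frequency qualified them.

**Verify:** Run the same rule on equally many silent epochs, where about one test set in twenty should pass by chance. A clamped-tube recording should show no stimulus peaks.

**What to expect:** Probably only a few decisions will change. Evidence on how many is thin, so compare your old and new lists. For candidates who still fail, review noise and trial counts, and make sure their letters do not imply a hearing disorder.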